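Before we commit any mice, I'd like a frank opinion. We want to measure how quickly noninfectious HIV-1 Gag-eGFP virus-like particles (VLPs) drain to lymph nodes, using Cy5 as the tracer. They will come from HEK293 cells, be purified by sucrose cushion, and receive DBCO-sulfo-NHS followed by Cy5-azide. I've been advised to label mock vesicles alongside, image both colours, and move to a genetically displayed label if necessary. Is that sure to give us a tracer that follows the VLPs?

No. The comparison and imaging will tell you which particles carry the dye, but genetic display is only the first remedy to try, and expressed proteins also enter extracellular vesicles.

You do need the check. With your cells and chemistry, most Cy5 goes to the co-purified vesicle minority, and only around 5% of VLPs are detectably labelled. You would be injecting a largely vesicle-borne tracer and calling its arrival VLP drainage. Here is the plan.

1. Transfect a parallel culture with noncoding plasmid and purify its vesicles the same way.
2. Count total and GFP-positive particles in the Gag stock by nanoparticle tracking. The difference is its vesicle count.
3. Bring that stock to 1.22 × 10^12 total particles/mL, and adjust the mock to the vesicle concentration this gives.
4. React triplicates of each with 82.6 μM DBCO-sulfo-NHS for 24 hours, then 35 μM Cy5-azide for 12 hours, agitating at 37 °C in PBS, pH 7.4. Include controls lacking DBCO.
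5. Pellet through 30% sucrose to remove free dye. Recount, read Cy5 against standards and subtract the controls.
6. Divide the Gag stock's total dye by its vesicle count. Expect a value near the dye per mock vesicle, meaning that vesicles suffice to explain the fluorescence.
7. Image GFP and Cy5 at super-resolution, treating peaks more than 200 nm apart as different particles. Score the share of VLPs with dye, and quote the bulk reading only as an all-particle average.

Expect that share to be small. Since your question concerns VLPs specifically, switching to vesicles as the carrier won't answer it. Hold the animal order, keep the clicked stock out of the VLP drainage study, and start on a genetically displayed reporter, establishing how it divides between VLPs and vesicles before you inject it.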